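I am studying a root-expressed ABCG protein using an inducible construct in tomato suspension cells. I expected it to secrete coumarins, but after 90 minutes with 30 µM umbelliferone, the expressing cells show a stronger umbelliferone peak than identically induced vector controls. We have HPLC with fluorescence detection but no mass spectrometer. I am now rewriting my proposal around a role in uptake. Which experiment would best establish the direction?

A peak like yours is what remains after the cells have glycosylated much of the incoming umbelliferone and stored the products. An exporter can cut that store severely while the free remainder grows. Why it grows is unproven, but secretion is still a possibility.

Your HPLC can test this. Feed equally dense, identically induced cultures, filter them, and freeze cells and medium at once. Include unfed cultures for background. Extract the cells in acidified methanol, evaporate the solvent and redissolve in digestion buffer. Now assay both extract and medium before and after β-glucosidase treatment. Confirm complete digestion with a glucoside standard and by showing that further enzyme releases nothing more.

The digested values are the ones that decide the matter, because they include free and formerly conjugated umbelliferone. Convert them to moles per culture, check that the lines return similar proportions of the dose, and calculate cells/(cells + medium). If expression lowers this value and leaves more in the medium, keep your secretion hypothesis. Rewrite around uptake only if the total shifts from the medium into the cells.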